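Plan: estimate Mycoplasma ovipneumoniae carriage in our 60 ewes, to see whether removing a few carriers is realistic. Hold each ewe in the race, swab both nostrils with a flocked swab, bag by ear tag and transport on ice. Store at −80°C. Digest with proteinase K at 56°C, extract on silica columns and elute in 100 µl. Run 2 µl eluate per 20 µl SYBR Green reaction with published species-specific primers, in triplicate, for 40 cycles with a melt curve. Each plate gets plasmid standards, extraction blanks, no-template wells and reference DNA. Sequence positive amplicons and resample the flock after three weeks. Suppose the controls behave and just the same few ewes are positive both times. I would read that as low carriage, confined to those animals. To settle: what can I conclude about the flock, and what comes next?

Removing carriers only works if the ewes left behind are truly clear, so we should look hardest at the negative results.

The positives seem secure. Sequencing addresses misleading SYBR products, clean blanks argue against laboratory contamination, and carryover in the race is unlikely to strike the same ear tags twice. Primer mismatch is possible, but the primers evidently detect a strain circulating here, so we would need a second, divergent strain to explain missed carriers. Intermittent shedding also matters, although if it were widespread we would expect different ewes to appear in the second round.

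Now we can follow a negative swab through the process. Sheep nostrils contain mucus, soil and feed dust, and some inhibitors can pass through silica columns. Each reaction is one tenth undiluted eluate. The plasmid standards and reference DNA amplify in clean solution, while the blanks are supposed to stay negative, so none tells us whether that ewe's extract could support amplification. A swab that collected little material would look equally reassuring. Occasional failures would tend to shuffle the positives between rounds, but a consistent loss of sensitivity would leave the same few heavy shedders visible while hiding lighter carriers both times. Column purification makes severe inhibition less likely, but we have not measured it, and the mistake could cost good ewes without clearing the infection.

We can therefore conclude with good confidence that those few ewes are carriers, but their number is a minimum, and there is a real risk that carriage extends further. Before removing any, I would make two checks on the stored negative eluates. We should spike an aliquot with a small, known amount of target and compare its amplification with the same spike in water, and we should amplify a sheep gene to confirm collection and extraction. Any failures need cleaning up or resampling. If the negatives pass, low carriage becomes the likely reading, and removal is realistic.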